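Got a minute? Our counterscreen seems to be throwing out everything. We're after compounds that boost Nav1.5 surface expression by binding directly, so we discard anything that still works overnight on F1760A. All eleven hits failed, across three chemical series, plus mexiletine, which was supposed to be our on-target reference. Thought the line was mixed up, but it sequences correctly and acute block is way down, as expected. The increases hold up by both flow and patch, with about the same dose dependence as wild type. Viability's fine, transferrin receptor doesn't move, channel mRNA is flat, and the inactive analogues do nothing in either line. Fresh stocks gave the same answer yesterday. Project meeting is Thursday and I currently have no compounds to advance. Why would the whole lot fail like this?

My best bet is that the counterscreen is rejecting good compounds. F1760A weakens acute block, but mexiletine's overnight enhancement survives it and is lost with Y1767A instead. During trafficking, Y1767 may turn toward a fenestration and hold the drug out of reach of F1760. With mexiletine failing too, you have no evidence that this filter can pass a direct binder.

The other serious possibility is a shared indirect effect on channel trafficking or turnover. Your controls argue against general toxicity or transcription, but can't exclude that.

Make Y1767A and retest your hits alongside wild type for 24 hours, with 100 µM mexiletine as the reference, washing out before patching. Normalise each construct to its own vehicle. Losing the increase supports binding there without proving it, since the mutation could alter folding or gating. Your series may use other contacts, so don't discard compounds that still work.

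Meanwhile, plot overnight EC50 against acute IC50 across your analogues. A poor correlation supports separate requirements for block and expression. Then run mexiletine and the best of each series on an unrelated channel, such as Kv1.5, where an increase would point to an indirect effect.

For direct binding, try thermal stabilisation of solubilised wild type and both mutants, with inactive analogues as controls. A negative result is inconclusive, so fall back on photoaffinity labelling with competition. Only adopt Y1767A as a filter once it demonstrably loses binding.

On Thursday, present eleven reproducible hits with mechanism unresolved, and advance the best one or two per series. Favour those that raise current after washout with the least block, and check late current, since increasing it could be proarrhythmic.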